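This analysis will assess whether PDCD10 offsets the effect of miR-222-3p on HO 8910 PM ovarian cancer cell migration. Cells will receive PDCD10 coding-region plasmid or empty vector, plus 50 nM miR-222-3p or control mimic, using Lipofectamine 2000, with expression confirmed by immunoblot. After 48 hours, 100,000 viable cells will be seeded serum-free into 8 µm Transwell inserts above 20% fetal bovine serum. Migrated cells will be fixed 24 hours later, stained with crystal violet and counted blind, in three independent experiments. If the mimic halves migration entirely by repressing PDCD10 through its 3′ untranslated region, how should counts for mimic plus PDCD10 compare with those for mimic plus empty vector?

Let's set control mimic plus empty vector at 100 migrated cells. The mimic represses endogenous PDCD10 through its 3′ untranslated region, taking us to 50. Our plasmid carries only the coding region, so its transcript lacks that target and should keep making protein despite the mimic. Since we have assumed that PDCD10 loss explains the whole effect, replacing it should restore migration.

Could delivery spoil this? Small mimics often reach more cells than plasmids do, leaving some cells repressed but unrescued, and an immunoblot averages over them. If roughly 60% of affected cells received enough plasmid, we would get about 80 rather than 100. That changes the size of the rescue, but only very poor delivery would hide it. Conversely, expression above the normal level could push migration past baseline, which our control mimic plus PDCD10 group will reveal.

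We might also wonder whether growth or survival changes the counts. Seeding equal viable numbers removes differences from the first 48 hours, and 24 hours starting serum-free leaves limited room for a twofold growth artefact.

So we expect clearly higher counts with mimic plus PDCD10 than with mimic plus empty vector, about twice as high if rescue is complete. That brings us back near the control level, somewhat lower with incomplete transfection or higher if extra PDCD10 drives migration further. With efficient delivery, the two PDCD10 groups should be close to each other, showing that the mimic has lost its effect.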